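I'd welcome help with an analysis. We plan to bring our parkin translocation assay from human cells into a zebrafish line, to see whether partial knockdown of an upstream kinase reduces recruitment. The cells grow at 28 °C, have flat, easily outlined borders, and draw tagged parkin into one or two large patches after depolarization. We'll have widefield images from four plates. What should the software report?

Start with the fact that your signal converges on so few places. When many contributors share one outline, the number of outlines stops following the number of contributors. Microbiologists run into this because a bacterial cluster and a lone bacterium each give one colony. Breaking up biofilm clusters probably props up colony numbers, and can disguise a fall in survivors.

Your patches are presumably clusters of mitochondria. Knockdown might leave each cell with a smaller, paler patch, and by counting you would conclude that the kinase hardly matters. Counts can miss partial inhibition this way in human neuroblastoma cells, despite responding to depolarization. For fish cells it's only my suspicion, so compare no stimulus, a weak one and a full one. A suitable measure should put them in order.

Have the software report total patch area per cell, and mean patch intensity divided by the mean for the rest of that cell's cytoplasm. Make those your main readouts in place of any count used in the human cells. Also record the fraction of cells without patches, for which the ratio is undefined, and set the upper size limit high enough to keep your largest patches.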